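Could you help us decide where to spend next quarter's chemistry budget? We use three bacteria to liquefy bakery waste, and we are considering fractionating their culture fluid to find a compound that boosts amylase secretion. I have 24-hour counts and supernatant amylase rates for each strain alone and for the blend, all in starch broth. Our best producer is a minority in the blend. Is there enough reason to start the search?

Most people would multiply each strain's monoculture activity per cell by its count in the blend and credit any excess to a booster. However, accumulated amylase can saturate with density. Your best producer could lose most of its population while retaining much of its output, sending you after a nonexistent compound.

Start by checking that rates add in pooled monoculture supernatants, corrected for dilution. If they don't, this plan won't apply.

Then grow all three separately to a series of final densities covering their solo and blend counts, using identical starch and 24-hour harvests. Fit rate = un/(K + n), with n the density, u the ceiling and K the density at half that ceiling. Try a proportional fit too, since your strains may not saturate.

Read each curve at its blend count and add the values. Compare this prediction with the plain monoculture sum to see what population shifts explain, after checking that the curves reproduce that sum.

Consider fractionation only if the blend exceeds the prediction beyond fitting and counting error. Even then, recheck the calibration first, because its errors can mimic induction.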